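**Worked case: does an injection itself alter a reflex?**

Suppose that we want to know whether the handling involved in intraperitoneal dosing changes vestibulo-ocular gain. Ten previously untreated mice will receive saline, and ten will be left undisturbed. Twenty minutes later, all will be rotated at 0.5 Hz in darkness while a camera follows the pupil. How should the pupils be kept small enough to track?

An injection before recording raises the question of whether it will disable the receptor on which a constricting drop depends. Systemic scopolamine does this to pilocarpine, by blocking the muscarinic receptors of the iris sphincter. Such experiments call for brimonidine/timolol as well, in all groups, to lessen the opposing adrenergic pull.

That difficulty requires a muscarinic antagonist, however, and these syringes hold only saline. The sphincter can respond in both groups, and under those conditions pilocarpine normally suffices.

Apply pilocarpine alone to the recorded eye of all twenty mice, wick away the excess, and allow the same interval for constriction before calibrating and recording.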